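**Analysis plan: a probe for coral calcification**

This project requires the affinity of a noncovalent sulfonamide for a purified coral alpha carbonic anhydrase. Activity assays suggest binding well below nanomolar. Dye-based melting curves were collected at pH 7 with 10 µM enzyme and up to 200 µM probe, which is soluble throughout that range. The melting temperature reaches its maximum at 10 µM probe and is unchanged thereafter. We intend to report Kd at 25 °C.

**Rationale.** A whole-curve fit would overestimate Kd, because the model interprets extra free ligand without extra stabilization as weaker binding. The flat response may instead reflect slow release.

**Estimation.** We will measure active enzyme, Pt, and sample closely from 0.5 to 2 equivalents. Only the ligand-free melting temperature, T₀, and the first saturated point (dose Lt, melting temperature Tm) will constrain the model. Later points will simply be displayed. In kelvin and molar units:

ΔGu = ΔHu(1 − Tm/T₀) + ΔCp[Tm − T₀ − Tm ln(Tm/T₀)]

Ku = exp[−ΔGu/(RTm)]

Kd(298 K) = [Lt/(Ku − 1) − Pt/(2Ku)] exp[(ΔHb/R)(1/298 − 1/Tm)]

Unfolding parameters ΔHu and ΔCp and binding enthalpy ΔHb will be measured separately and fixed.

**Validation.** This empirical procedure is unproven for coral enzymes. We will weaken binding at pH 5, redetermine unfolding parameters and repeat. Each Kd will be divided by (1 + 10^(pKs − pH))(1 + 10^(pH − pKz)), using the pKa values of the probe (pKs) and this enzyme's zinc-bound water (pKz). Unless these intrinsic constants agree within about twofold, the estimate remains unconfirmed. Calorimetry at a pH giving nanomolar binding will provide an independent check.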